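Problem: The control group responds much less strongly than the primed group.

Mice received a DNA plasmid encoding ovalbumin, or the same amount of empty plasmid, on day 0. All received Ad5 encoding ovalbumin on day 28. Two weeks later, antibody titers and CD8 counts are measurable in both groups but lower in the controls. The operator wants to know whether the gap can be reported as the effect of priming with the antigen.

The empty vector here is a plasmid, so both groups met Ad5 only once. Controls become misleading when an earlier empty adenovirus raises immunity against the vaccine's carrier, usually lowering their response and inflating the apparent value of priming. That effect varies among labs and should be checked against buffer-first mice whenever Ad5 is repeated. An ordinary expression plasmid supplies no adenoviral capsid and raises no such immunity. Go ahead and subtract the controls' mean log titer from the primed group's, give a confidence interval, and analyze CD8 counts separately. Report the gaps as antigen-specific priming.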